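Repeat GPCR coupling assays in lipid before concluding that a ligand excludes a G protein

When you compare which G proteins a purified GPCR activates, one response may vanish under one ligand condition while the others remain. The natural conclusion is that those ligands exclude that G protein. However, the loss can depend on the detergent environment, even in LMNG with cholesteryl hemisuccinate (CHS).

In LMNG/CHS, truncated human mGlu5 (mGlu5-Δ856) activates both Gq and Gs with the allosteric agonist VU0424465, giving similar GTPγS binding signals. Adding glutamate, with both ligands at 10 µM, raises Gq activation and eliminates Gs activation. In lipid bicelles, the same ligand pair activates Gs, and Gq activation is also higher than in detergent. The missing Gs response therefore depends on the assay environment. Replicates and positive controls in detergent cannot reveal this, because they share that environment.

The mechanism isn't established. Lipids may support the receptor's stability and function, or the pair may truly favor Gq while bicelles raise all coupling enough to reveal a weak Gs response.

Repeat the comparison in 12% bicelles of DMPC:CHAPSO at 2.8:1. This restores the Gs response of mGlu5-Δ856 and is the place to start with similar receptors. A working assay uses 20 nM receptor, 100 nM heterotrimer and 100 nM BODIPY-FL GTPγS, with fluorescence monitored for 10 minutes at 15 °C.

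Split one preparation between detergent and bicelles, and test both G proteins with no ligand, each ligand alone and both together, including a receptor-free bicelle blank. A restored response rules out complete exclusion, but before dismissing ligand bias, compare the Gs:Gq ratio for the pair with that for VU0424465 alone in bicelles.

This loss and rescue are known for mGlu5-Δ856 with this ligand pair. Don't assume that other receptors, ligands or detergents are free of the problem, or that nanodiscs and liposomes give the same rescue. The pair's behavior on full-length mGlu5 or in cells, including neurons, isn't established, so test it there before making claims about native signaling. With single ligands, full-length mGlu5 gives weaker cAMP responses than the truncated receptor.

Detergent assays can still give the right answer. With mGlu5-Δ856, VU0424465 alone activates Gs strongly and glutamate alone activates it weakly, both in detergent and in HEK293 cells.

When a G protein response disappears in detergent, report it as absent in that detergent, and repeat the comparison in lipid before attributing the loss to ligand-directed selectivity.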